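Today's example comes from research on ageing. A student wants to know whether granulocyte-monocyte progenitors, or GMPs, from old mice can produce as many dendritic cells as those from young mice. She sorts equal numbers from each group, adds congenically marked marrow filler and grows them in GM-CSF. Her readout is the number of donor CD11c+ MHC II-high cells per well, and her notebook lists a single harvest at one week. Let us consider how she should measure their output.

She needs a three-week culture. One week catches the dendritic cell peak from monocyte-dendritic cell progenitors, but GMPs give their largest crop, mainly CD32b-positive, after the second week. Her planned harvest would compare two cultures that had barely begun producing, and waiting until day 9 would hardly help.

She should renew half the GM-CSF medium every three to four days and expect to collect around days 16–21. Because this estimate comes from one laboratory and may shift in old mice, she should count donor dendritic cells in both groups on days 7, 14, 17 and 21, then compare absolute yields.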